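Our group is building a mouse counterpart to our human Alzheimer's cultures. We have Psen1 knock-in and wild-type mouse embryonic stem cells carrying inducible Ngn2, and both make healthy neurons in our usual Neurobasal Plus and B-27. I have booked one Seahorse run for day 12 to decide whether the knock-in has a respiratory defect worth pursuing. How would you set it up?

Change the feed and book a second run. Ordinary B-27 supplies vitamin E, glutathione, catalase and superoxide dismutase, which may protect mutant neurons enough to make a useful model look normal.

When doxycycline ends on day 5, put both genotypes into medium with 2% B-27 minus antioxidants, and renew it every three days. Make this your main comparison, with sister wells on the ordinary supplement.

Measure on days 12 and 20. In human neurons, lost spare capacity can show by day 12 when miR-9/9* and miR-124 are co-induced, but may take until day 20 with Ngn2 alone.

Record baseline, then inject 1 µM oligomycin, FCCP titrated around 0.5 µM, and 0.5 µM rotenone and antimycin A. Calculate spare capacity as (FCCP rate − final rate) / (last baseline rate − final rate). Count nuclei and stain for maturation markers to rule out death or slower differentiation.

The human evidence is thin and inconsistent across labs, and mouse cells may behave differently. Use this pilot to check both the timing and the supplement effect.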